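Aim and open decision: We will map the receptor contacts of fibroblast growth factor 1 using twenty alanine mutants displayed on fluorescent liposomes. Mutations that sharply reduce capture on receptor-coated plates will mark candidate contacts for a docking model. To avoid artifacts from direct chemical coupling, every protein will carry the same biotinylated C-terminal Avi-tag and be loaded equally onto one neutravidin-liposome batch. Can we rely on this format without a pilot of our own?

No. Avi-tag attachment preserves binding that EDC/sulfo-NHS coupling can erase in a SARS-CoV-2 receptor-binding domain variant, but that does not validate it for this growth factor, and a false negative would become a false contact.

We will first titrate free wild-type protein in a receptor ELISA, detecting its tag and including blocker-only wells, then confirm binding on liposomes across several loadings. If that succeeds, the Avi-tag screen will proceed. Silent mutants will undergo the same ELISA. Only those that also fail there, as fresh, folded, unaggregated preparations, will supply candidate contacts for docking.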